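Whenever we assume that a treatment or label has reached everyone, the cells it skipped distort our account of the population.

Consider human neural progenitors transplanted into mouse brain. They may all fluoresce going in, yet some silence the reporter while turning into neurons. An electrophysiologist who chooses bright cells samples only part of the graft, and may be passing over its most mature members.

Consider also a well of mast cells electroporated with a secretion enhancer. Cells without the plasmid still secrete, watering down its effect until the gene seems unimportant. A day of antibiotic selection removes most of them. In each example, the cells reached are mistaken for the whole.

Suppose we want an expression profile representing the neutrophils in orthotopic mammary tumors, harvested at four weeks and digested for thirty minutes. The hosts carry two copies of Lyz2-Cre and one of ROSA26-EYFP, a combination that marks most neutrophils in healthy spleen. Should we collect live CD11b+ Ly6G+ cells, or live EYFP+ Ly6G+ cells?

The second option makes membership depend on a label whose reputation was earned elsewhere. Where coverage drops, such a gate keeps a subset that may be atypical. EYFP corresponds to the graft's reporter, and dark neutrophils to the neurons nobody records. We could discard most of our material and attribute a minority's profile to all of it. Enrichment helps with the mast cells, but here the missed cells are ones we want.

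Take the surface-marker gate. Inside mammary tumors, Lyz2-Cre can label only a fifth of neutrophils, and about half of monocytes, macrophages and CD11b+ dendritic cells, even with both copies. The cause remains unknown, and not every laboratory sees this. To find out whether you do, record EYFP without sorting on it, setting the threshold with a Cre-negative tumor-bearing mouse. Examine blood and lung from your experimental animals too. Almost complete labeling of alveolar macrophages would confirm a working driver and reporter, however dark the tumor neutrophils are.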